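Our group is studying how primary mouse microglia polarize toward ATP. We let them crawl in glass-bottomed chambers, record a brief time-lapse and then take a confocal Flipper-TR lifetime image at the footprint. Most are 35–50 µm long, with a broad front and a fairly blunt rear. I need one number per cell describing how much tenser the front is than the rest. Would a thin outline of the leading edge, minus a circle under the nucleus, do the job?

Membrane stuck to glass reads about 0.25 ns lower with this probe than free membrane does. Both contribute at the cell outline, which is probably why the outermost 1–2 µm has a long lifetime whether it is advancing or not. Your thin outline would sit inside that rim, adding an offset that can rival the roughly 0.2 ns gradient you hope to detect.

Choose a reference that has a rim of its own. Identify front and rear from edge movement in the time-lapse. At each end, draw a region reaching 10 µm inward, matching their shapes so that border pixels make up a similar share. Your score is mean τ(front) − mean τ(rear). The rims roughly cancel, leaving the asymmetry.

Plot lifetime against distance from each edge to support the score. A protruding front should decline steadily over 10 µm or more, whereas the rear should settle within a few micrometres. The region depth has not been formally validated, and thin lamellipodia can make the cancellation incomplete. Expect scores near zero in weakly polarized microglia.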